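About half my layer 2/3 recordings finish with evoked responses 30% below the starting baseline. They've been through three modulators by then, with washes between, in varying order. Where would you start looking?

I'd start by plotting series resistance against response amplitude, since creeping access is the commonest cause in long recordings. If the affected cells show a rise above 20% and slower currents, exclude those stretches, use slightly larger tips and check for pipette drift.

If access is stable, sort the cells by drug order and find where the loss first appears. A step after one particular modulator suggests incomplete washout or lasting plasticity. Cannabinoids linger, and muscarinic, adrenergic and mGluR agonists can induce long-term depression in cortex. Chase with the antagonist: recovery means lingering drug, while persistent depression favors plasticity. Either way, put that drug last or give it its own cells.

A gradual decline regardless of order suggests rundown or a shifting stimulus. Interleave four or five vehicle-only recordings with identical timing. If they sag too, stimulate every 15 to 20 seconds, use fresh internal with 4 mM ATP, 0.3 mM GTP and 10 mM phosphocreatine, and check temperature, oxygenation and the stimulating electrode. A simultaneous field recording helps, because a steady field places the problem in your patched cell.

For existing data, measure each drug against its immediately preceding baseline and check that its effect is similar when given first or later. Don't discard cells just for failing to recover, since that could hide real plasticity. If order matters, use first applications only.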